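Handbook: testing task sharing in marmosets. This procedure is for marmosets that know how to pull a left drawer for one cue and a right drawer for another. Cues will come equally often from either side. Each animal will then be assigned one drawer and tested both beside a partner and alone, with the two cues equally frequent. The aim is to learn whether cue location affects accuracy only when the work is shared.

1. Tabulate solo accuracy and pulling rates for each cue, because results differ between labs. Constant responding occurs in marmosets on manual tasks. It pins compatible and incompatible accuracy at 50%, so their difference says nothing about the partner.
2. Estimate the solo effect directly in animals that pull clearly more for their own cue. Their control is working.
3. For animals that nearly always pull, try go/no-go training. Capuchins using joysticks show a compatibility effect alone after such training. It is untested with marmosets and drawers, so treat that outcome as possible here.
4. Present cues centrally, reward correct pulls and correct waiting equally, and follow errors with a 5 s timeout, so that waiting pays. Extend the window from 1 s to 5 s, advancing after two consecutive 40-trial blocks at 80% or better.
5. Retest with 40 lateral trials with waiting rewarded and 40 without, in varied order, to control for the joint task's rewards.
6. Admit an animal to the social comparison only when it withholds selectively in its solo test.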